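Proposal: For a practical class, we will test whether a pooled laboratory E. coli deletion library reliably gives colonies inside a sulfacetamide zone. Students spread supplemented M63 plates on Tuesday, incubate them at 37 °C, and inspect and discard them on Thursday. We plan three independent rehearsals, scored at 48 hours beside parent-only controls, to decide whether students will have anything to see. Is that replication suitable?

Review: Every replicate shares one early endpoint, and repetition cannot distinguish a late response from a missing one. That matters when the question is what can eventually grow. Sulfonamide-resistant mutants, still partly inhibited, can need about a week to form colonies, so these zones may well be empty despite containing resistant cells.

But your question is what students will see on Thursday. A colony that would emerge the following Monday is no use to them, and cannot change your decision. Run the three rehearsals, score at 48 hours, and adopt the exercise only if the library consistently outdoes the controls by then.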